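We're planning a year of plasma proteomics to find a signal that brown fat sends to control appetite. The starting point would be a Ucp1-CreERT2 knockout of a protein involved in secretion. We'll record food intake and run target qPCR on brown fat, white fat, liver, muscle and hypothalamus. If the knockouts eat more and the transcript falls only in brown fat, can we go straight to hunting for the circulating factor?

Test your allele in the choroid plexus before committing that year. Your search assumes the appetite change starts in brown fat, but Ucp1-CreERT2 mice carrying Ai9 can show recombination in a small fraction of choroid plexus cells. Hypothalamic qPCR doesn't cover that site.

The signal probably reflects Cre activity, though it could be background or trace activity that recombines only the reporter. Deletion of a floxed target there isn't established, nor is any physiological effect. Here is how I'd proceed.

1. Collect choroid plexus from several tamoxifen-treated Cre-positive and Cre-negative littermates. Take it before touching brown fat, since carryover could give a false positive.
2. Set up genomic PCR for the recombined allele. Dilute recombined DNA into unrecombined DNA and confirm detection below the fraction of reporter-positive cells.
3. To estimate that fraction and look for other candidates, cross your exact driver to Ai9, with Cre-negative and uninduced controls. Match the feeding study's age, housing and induction. One workable schedule is intraperitoneal tamoxifen at 50 mg/kg daily for 5 days. The survey costs a cross and hasn't been shown to beat qPCR, but it is a practical way to look widely.
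4. Examine organs under a fluorescence stereomicroscope, section positive sites and name each extra one when you publish. If you use cold, especially during induction, recheck white fat, because browning switches on Ucp1.
5. If the PCR gives a Cre-dependent product, report deletion and ask whether your gene acts in the choroid plexus. If it doesn't, report no detectable deletion and mention the reporter signal. That negative can't tell background from Cre activity that spares your allele.

If you detect no deletion at any candidate site, go ahead with the proteomics. If you find deletion that could explain the feeding change, try an independent driver or local deletion first.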